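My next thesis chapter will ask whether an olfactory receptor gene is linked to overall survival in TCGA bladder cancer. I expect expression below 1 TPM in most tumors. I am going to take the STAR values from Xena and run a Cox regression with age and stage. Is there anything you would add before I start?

Declare STAR your primary source now, and run the identical model on legacy RSEM too. Use the same patients, standardizing each already logged source to mean 0 and standard deviation 1. Report both hazard ratios with 95% intervals, the Spearman correlation and the share of patients changing sides of the median.

For weakly expressed LHFPL5, these sources can reorder patients enough to turn a null result narrowly significant. That is not established for weak genes generally, so this is a sensible check on your receptor. If only one fit is significant, keep STAR's estimate and call the finding source-sensitive.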